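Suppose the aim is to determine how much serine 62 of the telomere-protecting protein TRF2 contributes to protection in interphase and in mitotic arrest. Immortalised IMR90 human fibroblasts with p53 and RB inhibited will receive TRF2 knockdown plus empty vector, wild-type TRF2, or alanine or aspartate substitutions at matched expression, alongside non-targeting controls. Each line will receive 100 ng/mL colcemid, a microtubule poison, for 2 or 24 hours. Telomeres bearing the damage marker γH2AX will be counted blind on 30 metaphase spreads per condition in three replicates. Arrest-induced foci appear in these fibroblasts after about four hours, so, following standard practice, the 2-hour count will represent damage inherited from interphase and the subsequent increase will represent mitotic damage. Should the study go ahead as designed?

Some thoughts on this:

Your 2-hour sample contains cells that have spent anywhere from a few minutes to two hours in mitosis. Calling their foci inherited requires that telomeres stay protected throughout that time. The four-hour delay supports this when TRF2 is normal, but arrest exposes telomeres through Aurora B acting against TRF2-dependent protection, and you are deliberately weakening that protection. A depleted or mutant line could give way much sooner, and γH2AX forms within minutes of exposure.

Suppose a mutant enters mitosis with two foci, reaches eight in the early sample and levels off at ten, while the wild-type rescue goes from two to two to ten. You would report an interphase defect and reduced mitotic damage, when the mutant actually has normal interphase protection and fails faster in mitosis. Matched expression and blind scoring would not reveal that mistake.

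The 24-hour population also changes as cells enter arrest, die or slip out. Losing the most damaged cells could shrink the late count, so it describes those still arrested, though it remains a useful comparison. Selection before mitosis worries me less, because inhibiting p53 and RB lets cells with exposed telomeres keep cycling. Ninety spreads per condition is also reasonable for substantial effects, with the three replicates as your independent units.

I would amend the design before starting, because the early count risks assigning mitotic damage to interphase. I cannot say whether either substitution shortens the delay, but I am confident that these two time points could not tell you. In every line, count telomeric γH2AX in untreated interphase nuclei, including G2 cells, and add a short colcemid series at roughly 20 and 60 minutes. If counts are flat through two hours and the differences between lines agree with those in interphase, your planned subtraction stands. If they are already climbing, use the earliest spreads as the mitotic baseline and let the untreated nuclei answer the interphase question.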